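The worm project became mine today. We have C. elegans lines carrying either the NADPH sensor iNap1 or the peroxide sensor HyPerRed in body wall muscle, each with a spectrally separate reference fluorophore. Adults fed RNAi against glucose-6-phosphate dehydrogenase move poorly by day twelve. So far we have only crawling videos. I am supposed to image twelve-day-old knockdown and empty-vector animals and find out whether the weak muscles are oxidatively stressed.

Twelve days is a long time to restrict NADPH supply. Sustained redox disruption can extinguish these sensors more than age alone does, so stressed muscle could give the lowest peroxide signal. Matching ages and laser settings cannot fix a loss that depends on treatment, and a ratio means nothing once its numerator reaches background. The evidence is thin and comes from flies, with cause and onset unsettled, so I need to check our worms directly.

First, I will pilot both groups on days two, five, eight and twelve. Worms without sensors will define background. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed, so I will suspect failure if both fall.

The decisive step is to challenge both groups at every age. In permeabilized preparations, iNap1 gets 100 µM cumene hydroperoxide followed by 40 µM NADPH. HyPerRed gets 600 µM hydrogen peroxide followed by 10 mM pyruvate. These are starting doses for fly larval tissue and may need adjusting. I will compare only ages at which every group is visible and responds. Dark worms will be counted by group and reported as unmeasurable.

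Next comes saturation. With a Kd near 2 µM, iNap1 can stay bright while NADPH falls. Taking R as sensor over reference, I will calculate (Rbaseline − Rmin)/(Rmax − Rmin), using the challenge extremes. A value near one warns that depletion could be hidden. I will check pH separately.

For day twelve, I will reserve siblings for fixation and stain for 4-hydroxynonenal in a defined muscle region, dividing by a structural counterstain that the RNAi leaves unchanged. This reports lipid damage even if the sensors are gone, though it gives no NADPH or peroxide concentration.

Finally, I will test whether antioxidants improve crawling. The fly food recipe of 0.36 mM ascorbate and 0.46 mM α-tocopherol gives me somewhere to start.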